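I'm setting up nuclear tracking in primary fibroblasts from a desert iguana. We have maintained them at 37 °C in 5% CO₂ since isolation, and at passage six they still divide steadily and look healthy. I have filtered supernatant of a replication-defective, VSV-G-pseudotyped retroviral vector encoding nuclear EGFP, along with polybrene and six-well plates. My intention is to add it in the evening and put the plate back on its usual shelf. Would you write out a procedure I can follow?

Your usual shelf is the right place. Reptile cells need special handling when they are cultured near 26 °C, where mammalian retroviral vectors are inefficient, and such cultures are moved to 37 °C just for the infection. Yours have been dividing at 37 °C all along. They already meet the vector's needs, so you have no temperature shift to make and no reason to spend cells comparing temperatures.

Carry out an ordinary transduction under biosafety level 2 containment.

1. Seed the fibroblasts so that they cover about 40% of the surface on the evening of infection. This leaves them room to keep dividing.
2. Assign replicate wells to the vector. Reserve one well for polybrene alone and another for plain medium, which will reveal reagent toxicity and background fluorescence.
3. For each vector well, combine 1 mL of supernatant with 1 mL of complete medium and add polybrene to 4–8 µg/mL. Apply this in place of the old medium. These are customary starting amounts that you can adjust later.
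4. Return the plate to your humidified incubator for 12–20 hours. Starting at five in the afternoon and finishing at nine gives a convenient 16 hours.
5. Remove the inoculum, feed each well with 2 mL of fresh medium, and continue culturing as before.
6. Determine the fraction of green nuclei after about three days, and look again at five to seven days to catch late expression.

If few nuclei light up, check the stock on a readily transduced line and then try a larger dose. If cells round up or detach with polybrene alone, lower its concentration. Before collecting tracks, make sure that the labelled cells keep dividing and resemble the untreated ones in shape and karyotype, since you want their movement to represent the original culture.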